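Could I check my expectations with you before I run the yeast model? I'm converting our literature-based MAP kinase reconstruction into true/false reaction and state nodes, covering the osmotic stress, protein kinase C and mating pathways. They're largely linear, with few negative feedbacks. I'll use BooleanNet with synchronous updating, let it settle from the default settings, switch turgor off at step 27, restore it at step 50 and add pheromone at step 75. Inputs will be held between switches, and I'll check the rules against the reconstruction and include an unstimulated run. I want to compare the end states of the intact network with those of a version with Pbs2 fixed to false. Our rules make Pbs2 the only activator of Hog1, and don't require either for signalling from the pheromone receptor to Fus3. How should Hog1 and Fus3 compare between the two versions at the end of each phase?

Your comparison mostly follows from the wiring, provided the end states aren't products of the timing. Synchronous updating can create artificial cycles or decide races between competing branches. To change your answer, though, it would need a feedback loop or latch controlling Hog1 or Fus3. In a largely linear cascade with held inputs, each node settles to the value dictated by its upstream nodes, whatever the update order. Holding turgor also breaks the main physiological feedback, in which Hog1 restores turgor through glycerol accumulation. I would therefore expect the scheme to affect delays and transients much more than these end states.

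The other consideration is whether the phases are long enough. Separate reaction and state nodes cost about two updates per signalling event, so the 23 and 25 steps between switches allow roughly a dozen sequential events. That should cover the short route from the turgor sensor to Hog1. You can confirm it by seeing that the states have stopped changing before each switch, and by letting the pheromone phase run until it settles.

After the initial settling, with turgor on and no pheromone, expect Hog1 and Fus3 to be off in both versions. At the end of the turgor-off phase, Hog1 should be on in the intact network and off with Pbs2 fixed to false, while Fus3 should remain off in both. Real pbs2 mutants can leak osmotic signalling into the mating pathway, but your model will do so only if you have encoded that route and its suppression by Hog1. After turgor is restored, Hog1 should return to off in the intact network, leaving both kinases off in both versions. After pheromone, Fus3 should be on in both, with Hog1 off. The distinguishing result is the loss of Hog1 activation during turgor loss, with the pheromone response preserved.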